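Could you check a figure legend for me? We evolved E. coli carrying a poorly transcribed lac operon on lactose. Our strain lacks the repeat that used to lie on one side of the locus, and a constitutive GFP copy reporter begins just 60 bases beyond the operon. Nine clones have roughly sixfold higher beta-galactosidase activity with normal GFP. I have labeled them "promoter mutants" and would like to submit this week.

Your GFP earns the cell nothing on lactose, so a duplication ending within those 60 bases is still selected. Such duplications need no flanking repeat and can outcompete promoter mutations. Increased GFP would suggest amplification, but normal GFP cannot exclude it.

Before submitting, run lacZ qPCR on lactose-grown clones against a distant single-copy gene, checking for near-100% efficiencies. Subtract reference Ct from lacZ Ct, then subtract the ancestor's corresponding difference to obtain ΔΔCt. Copy number is 2^(−ΔΔCt), and about six copies would explain your activity. Sequence all nine promoters before choosing labels.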